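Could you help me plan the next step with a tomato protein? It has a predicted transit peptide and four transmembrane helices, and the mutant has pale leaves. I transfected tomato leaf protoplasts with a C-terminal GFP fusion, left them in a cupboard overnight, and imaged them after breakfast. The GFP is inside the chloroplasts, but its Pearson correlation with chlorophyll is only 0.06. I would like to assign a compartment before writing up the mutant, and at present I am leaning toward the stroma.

Such images reflect two successive events, import and sorting. Import continues in a dark cupboard, but thylakoid delivery can stall, stranding even a hydrophobic protein in the stroma. The evidence comes from one overexpressed Arabidopsis protein and its truncations, so check it in tomato before assigning a compartment.

1. Grow donors on a reversed cycle of 12 hours light and 12 hours dark, so your overnight incubation falls in their day.
2. Co-transfect the fusion with an inner envelope marker, and transfect a soluble stromal marker in parallel.
3. Wash and divide each sample between two plates in W5 solution. Hold both at 22 °C for 12 hours, one under the plants' growth light and one dark.
4. Correlate GFP with chlorophyll and the envelope marker in about 16 cells per condition. Expect chlorophyll values near zero for stroma and around 0.7 for thylakoids.

If light moves your fusion onto chlorophyll while the stromal marker stays distinct, report thylakoid association. If the plates agree, either will serve. Claiming insertion would require biochemistry.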